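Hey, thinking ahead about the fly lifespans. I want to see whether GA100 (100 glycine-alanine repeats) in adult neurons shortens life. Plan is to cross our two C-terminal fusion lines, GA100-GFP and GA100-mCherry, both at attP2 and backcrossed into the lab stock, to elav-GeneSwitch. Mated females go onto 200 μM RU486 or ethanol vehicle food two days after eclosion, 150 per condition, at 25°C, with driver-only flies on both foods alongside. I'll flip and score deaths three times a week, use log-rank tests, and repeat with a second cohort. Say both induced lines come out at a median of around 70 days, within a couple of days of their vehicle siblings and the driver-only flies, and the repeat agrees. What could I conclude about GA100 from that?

I'm picturing one of these molecules as it comes off a neuronal ribosome. The GA stretch is only about 13 kDa, and left alone it would pack with other GA chains into dense aggregates that can trap proteasomes and other proteins. Here, though, every chain is followed by a folded, soluble barrel of about 27 kDa. Two-thirds of the molecule is tag, and over the following hours and weeks, any aggregate it joins will be coated in those barrels. That could readily change its packing and what it captures, even if it still forms bright puncta. So the neuron may never meet the form of GA I wanted to test.

Would that be enough to hide an effect? Poly-GA is a fairly mild insult compared with the arginine-rich repeats, so even partial blunting could shrink a modest lifespan loss to a couple of days. Agreement between GFP and mCherry doesn't reassure me, because they have the same size, fold and position. The second cohort repeats that shared feature, and the vehicle and driver controls don't test it.

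I also wonder whether the flies get enough RU486, particularly as they eat less with age. But 200 μM, refreshed three times weekly, is a normal inducing regimen, so outright failure seems unlikely, and fluorescence in young and old brains would check it easily.

I would conclude only that these two C-terminal fusions don't appreciably shorten female lifespan under these conditions. I couldn't conclude that GA100 is harmless, and my leading suspicion would be that the tags have masked its toxicity. I'd add untagged GA100 at attP2 in the same background, on both foods, with fluorophore-only controls, and compare expression and aggregation using an anti-GA antibody. I'd expect the untagged line to show a modest shortening, and that is the line that answers the question.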